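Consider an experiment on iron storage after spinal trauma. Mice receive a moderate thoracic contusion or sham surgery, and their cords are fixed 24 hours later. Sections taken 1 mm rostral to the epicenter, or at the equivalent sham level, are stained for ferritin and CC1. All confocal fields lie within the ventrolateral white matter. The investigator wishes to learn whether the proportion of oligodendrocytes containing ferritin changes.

A hasty count across a whole injured section could credit oligodendrocytes with protein that belongs to neurons, since grey matter neurons near a contusion can turn CC1-positive by 24 hours. Counts from that region need an independent lineage marker such as SOX10. Here, however, every field lies in white matter, where CC1 remains usable after injury. The conventional analysis is appropriate.

Code the images so that the scorer does not know the treatment, and apply one ferritin threshold throughout. Mark each CC1-positive cell body before viewing the ferritin channel, then check through the optical sections that both signals belong to the same cell. For each mouse, divide the number of double-positive cells by the total number of CC1-positive cells. Compare these proportions between groups, with the animal as the unit of replication. Report CC1-positive cell density as well, because cell loss can shift a proportion.

An increase can be reported as a greater share of ferritin-positive oligodendrocytes in ventrolateral white matter. The conclusion applies to the region and time sampled.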